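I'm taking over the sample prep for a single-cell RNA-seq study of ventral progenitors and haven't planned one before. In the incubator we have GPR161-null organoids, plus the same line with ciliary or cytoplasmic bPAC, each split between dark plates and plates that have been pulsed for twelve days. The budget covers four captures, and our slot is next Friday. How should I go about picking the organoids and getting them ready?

For ventral progenitors, favor the parental GPR161-null organoids and skip both pulsed bPAC lines. Prolonged cAMP production suppresses Hedgehog signaling, so even the cytoplasmic line has probably lost many of its ventral cells. Dark bPAC plates are your backup, though dark activity can lower their yield. The size of the loss varies, so stain siblings from all six conditions for NKX2.1, NKX2.2 and PAX6 this week before committing.

Ask the core today about hashing antibodies or lipid tags, and aim for about 20,000 cells per capture if their chemistry allows. Put every sample in every capture so that condition isn't confounded with capture.

- Pick three to five organoids per sample, matched for age, at random after excluding damaged or cystic ones. Tag independent batches separately, since those are your replicates, and fix siblings for staining.
- Rehearse on spares this week. Mince, digest in papain with DNase for 20 to 40 minutes at 37°C, triturate gently and strain at 40 µm. Aim for over 85% viability.
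- For any lit plates you use, keep pulsing until harvest, with the same interval since the last pulse. Handle bPAC lines under red light, because bPAC can induce cAMP response genes during dissociation.
- On Friday, process samples in mixed order with a helper. Tag on ice, wash three times, pool equally in PBS with 0.04% BSA at about 1,000 cells/µL, and load promptly.

If the study also asks how cAMP changes fate, multiplex all six conditions and don't sort for ventral cells, because their proportion is then a key result.

If day twelve is your intended endpoint, fix now for a probe-based assay such as 10x Flex, which also multiplexes but needs custom probes to detect bPAC. If multiplexing is impossible, use the four captures for parental replicates, or for the fate question, capture the two bPAC lines, lit and dark, and check the parental pair by qPCR.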